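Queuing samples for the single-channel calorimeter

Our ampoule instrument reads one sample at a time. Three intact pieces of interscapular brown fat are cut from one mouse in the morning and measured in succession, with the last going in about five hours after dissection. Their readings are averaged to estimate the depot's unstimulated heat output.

1. Put waiting pieces straight into high-glucose DMEM with HEPES, stabilized glutamine and 1% bovine serum albumin at 37 °C. This maintains basal heat for up to six hours.
2. Keep them off ice, even in BIOPS preservation buffer. Chilled pieces can read about half as high after rewarming, dragging down the average.
3. Do not approve samples because they respond to isoproterenol, since that response outlasts a damaged baseline.
4. When setting up, compare queued and freshly cut pieces by basal heat per gram. Supporting data are sparse, so small losses could occur.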